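Dear student,

Seeing the right nitrogen content, you might assume that a polymer was well crosslinked. But acetoacetate polymers given excess 1,3-diaminopropane can pass that test while softening at a lower temperature. The linker probably curls into rings instead of joining chains. An ingredient that builds a structure can spoil it in excess, while still leaving signs of having reacted.

Now consider your plan.

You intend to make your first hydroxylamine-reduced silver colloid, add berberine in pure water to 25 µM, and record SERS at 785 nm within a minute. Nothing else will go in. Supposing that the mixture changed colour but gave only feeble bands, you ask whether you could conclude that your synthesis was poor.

You too are supplying a structure-building ingredient at one high level, where the product may be past its best. Berberine is your linker, the aggregates are your network, and the colour change says as little as the nitrogen does. Good silver would also give feeble bands, so you could abandon a sound synthesis. The chemistry differs, though. Excess berberine may restabilise the particles by reversing their charge, but that is unconfirmed.

The signal has a sharp maximum near 1 µM, is several times lower at 10–100 µM, and is gone at 0.1 µM. A monolayer calculation won't find that maximum. Before judging your work, add 50 µL of 20 µM berberine to 950 µL of fresh colloid and measure straight away. Take extinction spectra at both doses, too. The band near 700 nm should be stronger at the lower one.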